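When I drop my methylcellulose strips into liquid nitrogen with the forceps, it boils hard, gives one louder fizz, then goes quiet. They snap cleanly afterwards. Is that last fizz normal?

Yes, that's normal. At first the strip and forceps are so much warmer than the nitrogen that an insulating blanket of vapor forms around them (the Leidenfrost effect). As they cool, it collapses and liquid touches the surface, giving a brief burst of faster boiling, which is your fizz. The quiet afterwards means they are close to nitrogen temperature, so it's a good cue to snap the strip. With clean breaks, you can carry on as you are.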